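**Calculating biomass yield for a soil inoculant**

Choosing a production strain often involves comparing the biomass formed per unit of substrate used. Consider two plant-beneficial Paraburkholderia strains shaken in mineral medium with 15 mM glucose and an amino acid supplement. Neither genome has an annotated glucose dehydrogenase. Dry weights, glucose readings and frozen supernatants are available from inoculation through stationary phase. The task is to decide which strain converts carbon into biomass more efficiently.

A yield is only as reliable as its denominator. Dividing biomass by glucose lost assumes that the missing sugar has left the medium. These bacteria may instead oxidize it to extracellular gluconate, which keeps all six carbons and may be used only after glucose runs low. An absent enzyme annotation does not rule this out. Since anywhere from about a third to nearly all of the glucose can accumulate in this form, a strong oxidizer can wrongly appear inefficient.

1. Analyze uninoculated medium and the whole supernatant series for glucose and gluconate, using separate enzymatic assays or proton NMR with an internal standard. Check for 2-ketogluconate as well. Include closely spaced samples around glucose depletion.
2. Calculate the remaining pool, S = glucose + gluconate + 2-ketogluconate, in mM.
3. Plot each compound and S against growth. Calculate sugar use only over intervals in which the fall in S exceeds replicate variation.
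4. Obtain net sugar carbon consumed as 6 × [S(0) − S(t)] mmol/L.
5. Measure the carbon removed as amino acids and any other organic acids, and add it to the sugar carbon. These compounds may support much of the early growth.
6. Divide the gain in dry weight, in g/L, by that total to obtain grams per mmol of carbon. Check that the yield is plausible, remembering that some consumed carbon is respired or secreted.

Suppose the 15 mM glucose becomes 3 mM glucose and 8 mM gluconate. Glucose alone implies 72 mmol/L of carbon consumed, whereas the pool gives 24. The sugar term in the denominator would be three times too large.

The extent of conversion is documented for few strains and conditions, so measure it for each candidate. If only glucose can be measured, its loss gives an upper bound on sugar consumption and cannot establish which strain is more efficient.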